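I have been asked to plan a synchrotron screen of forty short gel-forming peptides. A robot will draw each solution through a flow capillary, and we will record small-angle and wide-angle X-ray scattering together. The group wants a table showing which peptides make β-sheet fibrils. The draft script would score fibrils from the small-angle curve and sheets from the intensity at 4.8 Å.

My worry is the negatives. On laboratory instruments, short semenogelin I fragments can form β-sheet fibrils with a peak near 6 Å and none apparent at 4.8 Å. Our peptides and beamline differ, so I need to check before trusting an absence.

For fibril formers lacking the peak, I will exchange trifluoroacetate for chloride to clear the amide I region, then split one D₂O preparation for same-day infrared and scattering, keeping aggregates in the beam. Infrared will decide those entries, and a strong, narrow band near 1620 cm⁻¹ will count as β-sheet.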